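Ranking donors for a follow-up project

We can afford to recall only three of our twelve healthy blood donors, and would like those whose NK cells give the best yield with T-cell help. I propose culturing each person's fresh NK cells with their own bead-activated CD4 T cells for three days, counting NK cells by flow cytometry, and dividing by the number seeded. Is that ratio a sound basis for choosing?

Best answer: NK cells grown with activated CD4 T cells take on T-cell markers: a fraction acquire CD3, and many stain dimly for CD4. The usual CD3−CD56+ count misses roughly 5–40%, and unequal losses could reorder your donors.

Label each NK preparation before co-culture with 5 µM CFSE for 10 minutes at room temperature, then wash. On day three, use counting beads to count live, CFSE-positive singlets, including the dimmer divided cells, regardless of CD3 or CD4. Divide that count by the number seeded, and recall the three donors with the highest ratios.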